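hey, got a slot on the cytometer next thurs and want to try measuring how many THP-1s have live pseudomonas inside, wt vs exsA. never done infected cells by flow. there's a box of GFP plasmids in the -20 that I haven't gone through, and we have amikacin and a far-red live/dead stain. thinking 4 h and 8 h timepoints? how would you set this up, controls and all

I'd do an amikacin protection assay with GFP induced after the kill, since constitutive GFP also counts bacteria the THP-1s have already killed. Check the box today for an arabinose-inducible construct on a backbone that replicates in Pseudomonas, such as pBBR1 or pUCP. Skip type III promoter reporters, which will be dark in exsA and miss wild-type bacteria with secretion switched off. Transform both strains and confirm similar brightness. If you only have constitutive GFP, use it, but call the result uptake and get viability from plate counts.

Your 4 and 8 h timepoints are sensible. Use about 500,000 cells per well in triplicate, in antibiotic-free medium, with log-phase bacteria at an MOI of 5 to 10. Spin together at 300 g for five minutes, infect for an hour, wash, and add amikacin at 200 µg/mL, dropping to 50 after another hour. Add 0.2 to 1% arabinose for the final two hours before each harvest. If you're differentiating with PMA, start by Monday to allow two days plus a rest day, and lift with Accutase.

Collect the floaters too, stain with live/dead in protein-free PBS, and fix in 4% paraformaldehyde for 15 to 20 minutes, or as your facility requires. Check that your dye is fixable, otherwise you'll need approval to run live at BSL-2. Gate on single, live cells and collect at least 20,000.

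Bring uninfected cells, single-color controls (half heat-killed cells for the dye), and infected but uninduced cells to set the GFP gate. Add amikacin-killed bacteria plus inducer to confirm the signal needs viability, and cytochalasin D at 5 to 10 µM from 30 minutes before infection to estimate surface binding. Plate supernatants and washed Triton lysates from parallel wells.

The main trap is that wild type can kill the cells it infects, making exsA look better at surviving inside. Report percent dead and cell recovery alongside percent GFP-positive. Try a quick microscope pilot early next week, and if wild type wrecks the cells, drop to an MOI of 1 to 2.

Inducing GFP with arabinose can also dampen wild type's type III secretion. That may not matter with a late pulse in THP-1s, but if the strains look alike, compare its EGTA-triggered secretion on a gel with and without arabinose.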